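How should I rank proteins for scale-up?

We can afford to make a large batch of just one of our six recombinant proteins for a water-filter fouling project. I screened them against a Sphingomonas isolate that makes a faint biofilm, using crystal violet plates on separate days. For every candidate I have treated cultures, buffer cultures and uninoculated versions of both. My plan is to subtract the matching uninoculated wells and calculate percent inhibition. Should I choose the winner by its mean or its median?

The subtraction could affect your choice much more than the type of average. A protein can stain more in sterile medium than in a culture, so your ranking could reward whichever candidate has the darkest blank. Rebuild it with one shared blank.

1. Average the identically processed replicates on each plate. Call the protein and buffer cultures Cp and Cb, and their sterile counterparts Sp and Sb.

2. Plot these raw values for every candidate. Unless Cb is clearly above Sb, you have too little biofilm to rank inhibitors.

3. Make the key change by using Cp − Sb and Cb − Sb. Estimate their difference, D = Cp − Cb, with a confidence interval across days. Percent reduction in staining is −100 × D/(Cb − Sb).

4. Give each protein's interference, I = Sp − Sb, a separate column.

5. Flag candidates whose Sp clearly exceeds Cp. That reading cannot be the background within the culture, so do not subtract it or round the resulting negatives up to zero. Unflagged candidates have not thereby been shown to have additive backgrounds.

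6. Work out how much the blank could matter. If a fraction f of the interference remains in culture, the real effect is D − fI. Your original method runs low by (1 − f)I, while the shared blank runs high by fI. For f between zero and one, the effect falls between D − I and D, before allowing for sampling error.

7. Shortlist proteins with clearly negative D, which extra retained dye cannot explain. Record values near zero as no detectable change in staining, with the interference disclosed. Positive values below I may be artefacts.

8. Before paying for the batch, separate close or ambiguous candidates by microscopy or viable counts of attached cells.

Evidence on how often proteins behave this way is thin, so check each one. Your matched blanks are fine wherever I is negligible beside the effect you care about, or the background is demonstrably equal with and without cells.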